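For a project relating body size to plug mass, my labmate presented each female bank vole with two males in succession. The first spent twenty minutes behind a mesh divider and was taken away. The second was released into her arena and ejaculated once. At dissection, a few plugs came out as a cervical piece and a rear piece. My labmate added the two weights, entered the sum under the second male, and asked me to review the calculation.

The calculation is right. Two-piece plugs become hard to attribute when two males have ejaculated into the same female, because the cervical piece can then contain material from both, however cleanly it separates. Here the first male stayed behind mesh, so everything recovered came from the second. A break changes nothing about who produced it. My labmate should keep the summed weight as that male's plug mass and include these matings alongside the intact plugs in the body size analysis, just as planned.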